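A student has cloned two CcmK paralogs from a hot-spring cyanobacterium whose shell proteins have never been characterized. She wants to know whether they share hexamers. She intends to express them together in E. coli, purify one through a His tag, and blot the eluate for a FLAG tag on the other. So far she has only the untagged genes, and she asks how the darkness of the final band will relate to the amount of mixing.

Follow the FLAG tag to the membrane. It arrives only if its carrier joins a bait, that bait stays soluble and retains its His tag, and the resin captures it. Roughly,

signal ∝ bait recovered × partners per bait × fraction of partners retaining FLAG.

Only the middle factor measures mixing, and tag placement can affect all three. Synechocystis CcmK4, for example, appears to be proteolysed when tagged at its C-terminus, and its association with CcmK3 shows best with N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. One faint band from the customary pair of C-terminal tags is therefore ambiguous.

The remedy is to vary placement while holding the proteins constant. She should express each alone with a tag at either end, noting extra bands and keeping insoluble versions, which a partner may rescue. She should then co-express all four position combinations beside a control containing His-tagged and FLAG-tagged bait, which represents efficient mixing. The arrangement to keep gives abundant, intact bait and the strongest partner band. The Synechocystis preference is qualitative and unexplained, so it cannot replace this screen.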